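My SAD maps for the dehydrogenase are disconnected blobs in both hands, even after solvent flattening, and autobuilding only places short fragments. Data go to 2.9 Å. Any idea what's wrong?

Most likely the substructure is wrong or the space group is, since a correct solution usually makes one hand clearly better after flattening.

Look at the site search first. In SHELXD you want a few trials well separated from the rest in CCall and CCweak, with a drop in occupancy after the real sites. If there is just one cloud, run 10,000 trials, varying the site count and cutting near where anomalous CC falls below 0.3. If that is worse than about 5 Å, you probably need more signal, so remove damaged frames and merge isomorphous crystals.

Next, recheck the screw axes and run Xtriage for twinning and translational NCS. Search in each plausible space group, and remember that changing hand also changes an enantiomorphic group, such as P41 to P43.

If the sites are convincing, complete them in Phaser and repeat density modification with solvent contents for each plausible copy number. Dehydrogenases are often dimers or tetramers, and NCS averaging can transform a 2.9 Å map. CRANK2 is a good choice for building at this resolution.

The quickest route may be molecular replacement with an AlphaFold model, split into domains if necessary, followed by MR-SAD. Anomalous difference peaks from those phases will also tell you whether your sites were real. Failing that, collect a second wavelength or derivative.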